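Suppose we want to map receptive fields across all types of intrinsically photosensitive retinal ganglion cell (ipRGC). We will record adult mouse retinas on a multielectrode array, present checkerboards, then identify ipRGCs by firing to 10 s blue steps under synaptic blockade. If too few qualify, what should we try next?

Selection here rests on a downstream response, and real activity goes unseen whenever that response needs something more. Likewise, a drug can deplete Theileria parasites without slowing their host cells, so growth screens overlook it.

Our extra demand is that melanopsin trigger spikes unaided. Weak currents probably only modulate synaptically driven firing, so blockade may find just a third of putative ipRGCs, probably mostly the M1 type. Laboratories disagree, so check locally, using melanopsin knockouts to estimate false positives.

Add a second classifier before the drugs. Interleave 10 s steps of cone-matched, melanopsin-high and melanopsin-low spectra, both saturating rods. Require greater late firing to the high spectrum without a matching onset increase. Map cells passing either test, because the two can find almost separate populations.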